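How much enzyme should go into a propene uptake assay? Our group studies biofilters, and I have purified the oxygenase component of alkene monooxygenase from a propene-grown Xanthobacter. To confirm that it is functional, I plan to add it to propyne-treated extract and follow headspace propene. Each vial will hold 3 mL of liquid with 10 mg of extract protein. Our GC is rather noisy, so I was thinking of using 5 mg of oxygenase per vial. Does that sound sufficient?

Start with 1 mg. Your extract provides a limited amount of reductase, ferredoxin and coupling protein, and too much oxygenase can reduce total uptake, probably by tying up partners so that fewer complete complexes form. Even 2.5 mg in your vials could make a healthy preparation appear inactive.

1. Confirm the extract's protein concentration and use 10 mg in every extract vial.
2. Set the starting oxygenase mass at one tenth of that, then bracket it. Your series is 0.25, 0.5, 1 and 2 mg. This matters more than anything else below.
3. Treat the extract for 15 minutes at pH 7 with 1% headspace propyne, 5 mM NADH and 5 mM DTT. Replace the headspace before the purified protein goes in.
4. Set up treated extract alone, mock-treated extract and plain buffer. Give another mock-treated vial 2 mg of oxygenase. If that slows uptake, your preparation is inhibitory at that dose.
5. Add propene, trying about 200 ppmv first, and equilibrate at 30 °C. Start with NADH and take readings at 3-minute intervals for 15 minutes. Use replicates to deal with the noise.
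6. Work out (uptake with oxygenase − uptake by treated extract) / mg of oxygenase on the proportional part of the dose curve. Call it apparent specific activity, because it depends on the extract's partner supply too.

If uptake is absent, reduce the dose further or add purified ferredoxin and coupling protein, each equimolar with the oxygenase. Increasing those three together is also the sensible route to a bigger signal. Keep the extract for its reductase, as a substitute may reduce ferredoxin without supporting turnover. If that fails, look for two irons per αβγ unit and for the small γ subunit, which an earlier gel filtration peak can lack.

The one-tenth ratio rests on sparse evidence from isoprene monooxygenase, so let your own dose curve set the final amount.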